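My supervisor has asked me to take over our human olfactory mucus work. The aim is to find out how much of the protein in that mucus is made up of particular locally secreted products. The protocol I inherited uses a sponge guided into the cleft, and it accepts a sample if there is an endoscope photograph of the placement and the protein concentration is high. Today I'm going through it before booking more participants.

Neither acceptance criterion tells me which tissue supplied the protein. The photograph records a location, and ordinary respiratory mucus would pass the concentration test easily. With olfactory mucosa scattered deep in such a tight space, the sponge may mostly be soaking up its neighbors' secretions. It could also draw plasma or hold on to my targets, though none of these explanations has been established.

Letting a little saline settle into the inverted cleft is a better starting point. I should expect protein concentration to drop by more than tenfold, while the Bowman's gland marker LCN15 rises about tenfold as a share of that protein. For our question, that is a good trade.

I'll rewrite the collection this way.

1. I get the participant onto their knees, face down, with their forehead resting on the floor.
2. I run 1 mL of saline, warmed to 37°C, into one nostril and time one minute. I won't substitute a seated rinse or add volume for convenience.
3. I have them stand up and let the liquid drain into a tube.
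4. I freeze it in liquid nitrogen right away and transfer it to the −80°C freezer.
5. I take a respiratory comparison sample by leaving a sponge in the nostril for ten minutes.

At the bench, I'll express every target concentration over total protein so the saline drops out. For LCN15, my first attempts will use about 2 µg of protein per western lane and 2.5 µg/mL in the ELISA, with a dilution series to tune both.

My new quality check will be LCN15 per unit protein in the lavage divided by the same quantity in respiratory mucus. If that sits near one, I have no sign of olfactory origin, and I'll look at positioning before anything else. I'll also log age, since older participants tend to have less normalized LCN15.

The case for lavage rests on little data and a single protein. Each new target gets a pilot with lavage on one side and a cleft sponge on the other, judged on enrichment. I'll still stock sponges for undiluted mucus and for people who can't manage the posture.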